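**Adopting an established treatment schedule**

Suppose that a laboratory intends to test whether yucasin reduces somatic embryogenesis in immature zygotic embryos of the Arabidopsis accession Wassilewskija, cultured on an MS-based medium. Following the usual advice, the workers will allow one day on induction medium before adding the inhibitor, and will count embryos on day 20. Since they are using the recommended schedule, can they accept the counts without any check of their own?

They still need to confirm that the explants survive. The advice applies to bent-cotyledon Columbia embryos on B5, which all die if plated on yucasin straight after dissection but survive well enough to assay if given a day without it. Neither outcome can be assumed for another accession, medium or dose. A dead explant and a living one that cannot form embryos both score zero, so the final count would give no warning if the schedule failed.

The check fits within the first experiment. Divide a single batch into three groups. One receives the working dose of yucasin from dissection. Another spends a day on induction medium without yucasin and then receives the same dose. The last receives matched solvent, for example 0.1% DMSO, throughout. Transfer every group to fresh plates on day 1, so that handling cannot explain a difference. Count the living explants at one week, and again when embryos are scored.

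The pattern of survival determines the next step.

| Outcome | Action |
|---|---|
| Only the group treated from dissection dies. | Keep the one-day preculture. |
| Both yucasin groups die. | One day is insufficient here, so try a lower dose or a fresh stock. |
| All three groups die. | Examine handling, medium and solvent. |
| All three groups survive. | Preculture may be omitted at this dose. |

Of all these observations, survival at scoring matters most. Where treated explants are alive and growing, a low or zero count against the matched control demonstrates reduced embryo formation, whichever day treatment began. Where they are dead, or nobody recorded their condition, the result is inconclusive and the experiment must be repeated.

The laboratory should therefore keep its planned delay, run direct plating and solvent beside it in the first batch, and enter a survival count next to every embryo count.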